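How could a film look thicker without gaining any material? In ion-conductance microscopy, a pipette maps height while hovering, and it dips closer wherever the surface is strongly charged. Put a neutral film on a charged support, and the step between them is exaggerated. The reading answers to two properties, though we name it after one. I thought of this over your proposal.

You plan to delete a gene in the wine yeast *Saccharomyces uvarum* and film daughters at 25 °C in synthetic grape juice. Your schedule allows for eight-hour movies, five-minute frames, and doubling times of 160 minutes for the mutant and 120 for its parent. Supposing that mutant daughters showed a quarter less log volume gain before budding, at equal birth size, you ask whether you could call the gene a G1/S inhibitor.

Your measure also answers to two properties, and your strains differ in the one you aren't studying. Whichever group has less of that property will tend to score lower, whatever else is true. For thickness, read time in G1, and for charge, read growth rate. Log gain is their product, and your mutant grows at three quarters of the parental rate. The entire shortfall could arise without one cell budding early.

In baker's yeast, daughters of equal birth size wait about equally long at doubling times of 86–124 minutes, so strains should be judged on G1 minutes. Your species and your slower strain lie outside that evidence. Please grow the parent on carbon sources spanning 120–160 minutes, and see whether its curves of duration against birth size overlap. If they do, time at least 100 daughters per strain and compare medians in ten shared size bins. Propose an inhibitor only if the mutant buds sooner by more than parental replicates differ.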